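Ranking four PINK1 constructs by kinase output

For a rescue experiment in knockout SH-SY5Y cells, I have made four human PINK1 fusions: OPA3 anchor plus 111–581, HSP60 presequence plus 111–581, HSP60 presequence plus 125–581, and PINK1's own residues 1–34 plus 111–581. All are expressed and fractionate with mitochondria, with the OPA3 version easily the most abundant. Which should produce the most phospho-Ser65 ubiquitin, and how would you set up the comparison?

I would back HSP60 plus 111–581, after depolarization, and expect little or no signal from the other three. Ranking by abundance would probably give you the wrong winner.

1. Start with how each protein arrives, since this matters most. Activation appears to need engagement with the TOM complex, which HSP60, OTC and F1-ATPase beta presequences support. The OPA3 anchor bypasses that route, so the protein can pile up without detectable ubiquitin or Parkin phosphorylation, even in CCCP. Import alone is not enough, however: the 1–34 fusion is imported but fails to activate.

2. Inspect the boundaries. You need everything from Ile111 onward. Starting at 125 removes much of the predicted 111–135 helix that packs against the C-terminal extension, and good expression will not compensate.

3. Express the constructs at controlled levels next to wild type and kinase-inactive D384A. Your OPA3 and HSP60 versions of 111–581 are the key pair because only their targeting differs. Compare vehicle with 10 µM CCCP, beginning at three hours. Look for OPA1 cleavage to verify depolarization and PINK1 cleavage in untreated cells as evidence of import.

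4. Measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. For each, calculate (signal / mitochondrial loading control) / (the same ratio for depolarized wild type).

5. Once the controls behave, read the three together. Lots of uncleaved PINK1 with no phospho-ubiquitin is typical of anchoring. Normal buildup and phospho-Ser228 with no phospho-ubiquitin point to substrate recognition. Poor buildup with both phosphosignals missing points to catalysis or the helix interface. On blue native PAGE, interface defects deplete the roughly 700 kDa PINK1–TOM complex more than D384A does.

The anchor prediction has thin support and does not exclude weak activity. Other labs' findings are mixed, including positive Parkin recruitment assays, so verify it in your cells. Should the OPA3 fusion score positive, compare recruitment and phosphorylation across several expression levels.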